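Dear colleague,

A virologist would naturally assume that a drug does most when present longest. Yet a blocker of acidification inside cells can spare viral yield when supplied throughout, and slash it when introduced midway. Compensation is one possible explanation, and damage from the abrupt change is another.

Likewise, zebrafish larvae given fresh kinase inhibitor daily can regain the phosphorylation that it initially suppressed, perhaps by making more kinase. In neither case does continued treatment guarantee continued effect.

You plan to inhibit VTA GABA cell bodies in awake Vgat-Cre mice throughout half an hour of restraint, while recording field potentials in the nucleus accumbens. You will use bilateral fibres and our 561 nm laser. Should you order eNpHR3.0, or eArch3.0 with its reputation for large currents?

Your laser is their ever-present drug, and firing is what might creep back. Should it do so, the accumbens could look normal for most of the session, and you would wrongly conclude that its activity doesn't depend on these neurons.

Those examples can't pick your opsin, and neither can currents measured in other preparations. It happens that in these neurons eArch3.0 can weaken within a minute, while eNpHR3.0 can remain effective for your entire session. We don't know why, and other groups' findings vary.

So order eNpHR3.0, give it four weeks, and begin at about 10 mW. Before committing the cohort, record units through 30 illuminated minutes, against restraint without light. Plot the time course, and make sure that firing doesn't drift back up.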